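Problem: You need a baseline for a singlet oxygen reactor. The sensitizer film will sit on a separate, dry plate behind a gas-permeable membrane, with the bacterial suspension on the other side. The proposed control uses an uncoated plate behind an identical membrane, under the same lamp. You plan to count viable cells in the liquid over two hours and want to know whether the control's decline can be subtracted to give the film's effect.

Diagnosis: The proposed control is suitable.

An uncoated support becomes a poor reference when it is in contact with the suspension and coating alters the loss that occurs there. That happens with immersed roughened acrylic, which depletes E. coli by around half without any light but largely stops doing so once coated with ZnF16Pc. In that arrangement, the coated support needs a dark baseline of its own.

Check what the bacteria touch in this reactor. They meet the chamber walls and the membrane, which are the same in both runs. The plate stays dry, so neither the sensitizer nor the solvents and washes used to apply it reach any wetted surface. A decline in the control therefore represents a background that is also present during treatment.

Action:

1. Assemble the reactor with the coated plate for treatment and the uncoated plate for the control, keeping the gap between plate and membrane the same.
2. Fill each assembly with an equal volume of the same suspension. Match the stirring, temperature and lamp position.
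3. Withdraw a sample at time zero, then dilute and plate it to obtain N0.
4. Illuminate for two hours and sample again to obtain Nt.
5. Complete at least three independent runs with each plate.
6. Convert each run to a log reduction, R = log10(N0/Nt).
7. Calculate the film's effect as mean R for the coated plate minus mean R for the uncoated plate, and estimate its uncertainty from the replicates.

Because the control is illuminated, this one subtraction accounts for the lamp's direct effect as well as losses in the wet chamber. Even a sizeable fall in the control does not make it the wrong reference here.

Resolution: Keep the uncoated plate as the baseline and subtract its full log reduction.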